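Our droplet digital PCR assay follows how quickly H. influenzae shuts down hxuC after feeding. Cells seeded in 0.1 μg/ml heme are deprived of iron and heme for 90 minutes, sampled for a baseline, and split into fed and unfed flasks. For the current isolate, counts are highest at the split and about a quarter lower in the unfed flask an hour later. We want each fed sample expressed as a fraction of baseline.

Validate the baseline before calculating any fractions.

1. Repeat the unfed counts every 30 minutes, continuing well past the final sample. A recurring drop, however modest, casts doubt on the baseline, because RNA can be erratic while counts are at their highest. Digital counting cannot repair variation already present in the extracts.
2. If the drop recurs, grow new seeds across a heme range that includes 2 μg/ml, the usual starting point for sensitive isolates. Simply splitting earlier is unsafe because the onset of the RNA problem is unknown.
3. Compare total RNA and target copies among independent cultures at all times, especially baseline, since every fraction shares that denominator.
4. Verify that hitA, tbp1 and hxuC rise with deprivation and fall with feeding while ompP2 stays level. This shows that the richer seed still permits regulation.
5. Rerun with the least seed heme that preserves viability and satisfies steps 3 and 4. Divide each fed sample's hxuC/gyrA copy ratio by the baseline ratio, so that differences in input cancel.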